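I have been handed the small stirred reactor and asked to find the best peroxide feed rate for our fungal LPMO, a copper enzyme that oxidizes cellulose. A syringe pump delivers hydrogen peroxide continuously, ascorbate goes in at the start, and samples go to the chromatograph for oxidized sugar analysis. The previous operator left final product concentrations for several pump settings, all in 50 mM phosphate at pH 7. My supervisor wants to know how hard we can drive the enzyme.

Ordinarily I would pick the feed giving most product, but that could mistake a buffer limit for the enzyme's own. Phosphate can slow copper reduction about tenfold in some LPMOs and hasten inactivation. Slow feeding can conceal this, since sluggish reduction matters only when re-reduction cannot keep pace. I will run MOPS alongside phosphate at matched pH and temperature, sampling throughout to separate initial rate from total turnover. If peroxide accumulates, I will stop the pump and see whether fresh enzyme restores consumption, indicating inactivation. Lowering ascorbate and cellulose separately will probe reduction, with a widening buffer gap suggesting that it limits.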